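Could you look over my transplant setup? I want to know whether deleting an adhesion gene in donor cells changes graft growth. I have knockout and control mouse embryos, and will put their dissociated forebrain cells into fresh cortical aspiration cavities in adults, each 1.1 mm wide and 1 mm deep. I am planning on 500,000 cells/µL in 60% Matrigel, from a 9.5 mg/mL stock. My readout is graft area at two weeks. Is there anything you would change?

I would cut the Matrigel to 20%, or one part in five of the final carrier. Your stock then gives 1.9 mg/mL. That sounds weak beside the usual advice of 3-4 mg/mL, but such a crowded suspension generally sets and stays put in a small cavity. Even 25-33% can produce scattered graft sizes and gaps against the host, which could hide your gene's effect or resemble an adhesion defect. I would not assume 60% is safer.

The evidence is slight and labs report differing results, so begin with control cells at Matrigel-to-medium ratios of 1:3, 1:4 and 1:5. Keep the suspensions cold, rinse until bleeding stops, and deliver 0.95 µL, topping up by about 0.5 µL as fluid is absorbed. Allow 10-30 minutes before coverslipping.

At two weeks, look at area, mouse-to-mouse variation, borders and cell distribution. Also compare vessels with the opposite hemisphere, since 1:5 may give you smaller but more vascular grafts. Confirm that your chosen mix retains knockout cells too, then use that ratio and lot for both genotypes.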